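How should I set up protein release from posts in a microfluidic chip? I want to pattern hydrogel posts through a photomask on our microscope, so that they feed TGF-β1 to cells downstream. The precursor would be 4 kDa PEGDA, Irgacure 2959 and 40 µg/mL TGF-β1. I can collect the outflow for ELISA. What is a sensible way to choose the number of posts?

Measure active TGF-β1 release from pilot posts at your working concentration before fixing the layout. Counting posts from nominal loading will overestimate delivery: this mixture, photocured, yields under 2% of its cytokine detectably into PBS. Radical damage probably contributes, and a photomask uses the same chemistry. Don't calibrate with concentrated lysozyme, whose full release from 575 Da PEGDA gives false reassurance.

Also compare untreated TGF-β1 solution with aliquots given microscope illumination, unlit initiator, or both. A drop confined to both points to curing; no drop leaves tethering or trapping open. Run a dilute spike through the buffer, chip, tubing and storage to find handling losses.

If curing or the gel is implicated, first try patterning blank posts, washing, sterilising and then soaking them. Adapt the bulk IL-4 conditions: five days in PBS, then 24 hours in 2.2 µg/mL cytokine, both at 37 °C. Check that this transfers by perfusing soaked and cured-in posts with identical medium containing 10% fetal bovine serum. Size the array from the better route's measured active output.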